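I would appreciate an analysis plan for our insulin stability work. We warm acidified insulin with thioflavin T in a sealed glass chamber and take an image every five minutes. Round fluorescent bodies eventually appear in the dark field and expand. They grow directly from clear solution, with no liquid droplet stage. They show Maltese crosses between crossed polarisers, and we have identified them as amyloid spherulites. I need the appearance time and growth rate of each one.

Your existing images will do the job. I would worry if these bodies began as liquid condensates, since those take up the dye and glow before converting, and may look no different afterward. That would call for a bulk fluorescence half-time and an electron microscopy check. Yours have no liquid precursor, so their appearance does mark detectable amyloid.

Apply one background-based threshold to every frame and track each spherulite. Record its first persistent detection, then fit radius against time until it touches a neighbour. Quote appearance times to your five-minute frame interval.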